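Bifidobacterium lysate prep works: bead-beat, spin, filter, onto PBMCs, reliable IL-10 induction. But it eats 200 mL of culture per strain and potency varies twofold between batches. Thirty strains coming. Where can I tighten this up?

I'd start by dosing on measured protein and standardising harvest and lysis, the likeliest sources of variation. You can probably then drop to 10 to 20 mL per strain.

1. Check what you need. At 10 µg/mL, a 200 µL well takes 2 µg, and 10 mL of dense culture should yield a few hundred micrograms.
2. Grow from single-use stocks in one lot of pre-reduced MRS with 0.05% cysteine. Harvest at each strain's early stationary phase.
3. Wash twice in PBS and resuspend at OD600 10 in 1 mL.
4. Beat with a fixed mass of 0.1 mm beads, starting with three 45-second bursts and icing between. Find where protein release plateaus for a tough strain.
5. Keep the spin constant and use small, low-binding filters to limit losses. Run a BCA after filtering and freeze single-use aliquots at -80°C.
6. Test 1, 3 and 10 µg/mL on cryopreserved PBMCs from the same three or more donors, with one reference lysate on every plate.

Before changing anything, run your old batches side by side on one donor. If the twofold difference disappears, it came from the assay. Then compare three small preps against your 200 mL version. If potency drops, test before and after filtration, since active cell wall fragments can be lost there.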